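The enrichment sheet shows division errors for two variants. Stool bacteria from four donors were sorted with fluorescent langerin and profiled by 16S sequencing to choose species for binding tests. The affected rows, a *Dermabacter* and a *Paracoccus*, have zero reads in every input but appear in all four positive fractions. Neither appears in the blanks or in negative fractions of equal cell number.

Move both variants from the scoring sheet to a second candidate list. Do not add a pseudocount, because your chosen value would dictate their rank. Do not discard them as skin or soil organisms either, since this pattern can arise when sorting concentrates rare binding cells, whatever their source. Culture the species matching each variant and measure langerin staining by flow cytometry. Accept binding as specific only if 20 µg/mL mannan and 10 mM EGTA each reduce it. Report successes as binders detected only after sorting, without claiming that they inhabit the gut.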